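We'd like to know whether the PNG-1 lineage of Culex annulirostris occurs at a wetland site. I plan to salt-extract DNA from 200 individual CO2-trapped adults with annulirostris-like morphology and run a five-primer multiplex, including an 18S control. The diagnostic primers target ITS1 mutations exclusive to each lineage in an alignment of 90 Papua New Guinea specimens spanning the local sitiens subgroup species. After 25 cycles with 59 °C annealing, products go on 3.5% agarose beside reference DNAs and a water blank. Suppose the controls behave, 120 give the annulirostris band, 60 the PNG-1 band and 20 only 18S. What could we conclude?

A mosquito entering the trap may wait for hours, die and begin to dry before extraction. Its lineage cannot change during that time, although its nucleases can start fragmenting the DNA. Ribosomal repeats are present in many copies and the targets are short, so ordinary handling should leave ample template. Amplification of 18S supports this. Marginal DNA could lose a diagnostic band while keeping the control, but that would produce unassigned specimens, not 60 false PNG-1 calls.

In the tube, each ITS1 strand is repeatedly melted and offered primers at 59 °C. A strand from a lookalike such as Culex sitiens or Culex palpalis could be miscalled if a diagnostic primer paired well enough to extend. However, the primers target mutations exclusive to each lineage in an alignment that already spans the local subgroup species. Those relatives should therefore present mismatches, and 25 cycles give inefficient priming limited opportunity to build a visible band. To overturn presence, essentially all 60 positives would have to be mispriming or an unsampled relative sharing the diagnostic site. That is unlikely with well-behaved references and three distinct outcomes, including specimens that amplify with neither diagnostic primer. General leakiness would also tend to give double bands, which were not reported.

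The supported conclusion is that PNG-1 occurs at the wetland alongside Culex annulirostris. It accounts for 30% of the tested adults, against 60% for annulirostris, or one third of the 180 assigned specimens. These proportions describe the CO2-trapped catch, mainly host-seeking females. The remaining 10% contain amplifiable DNA but stay unidentified, and could be other subgroup members, primer-site variants or weak templates. Sequencing would help identify them, and a few PNG-1 sequences would usefully document a new locality, particularly outside Papua New Guinea, but the finding of presence does not depend on resolving those 20.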